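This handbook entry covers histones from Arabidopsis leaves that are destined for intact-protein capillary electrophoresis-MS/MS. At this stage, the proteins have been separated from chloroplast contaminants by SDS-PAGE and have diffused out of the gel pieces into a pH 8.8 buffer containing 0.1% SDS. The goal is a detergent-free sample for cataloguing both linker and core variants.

1. Add one-third volume of 100% (w/v) trichloroacetic acid, because about 25% retains H1. Acetone precipitation of basic eluates can lose H1 and create +98 Da satellites, even when cold and quick.
2. Chill on ice for 30 minutes, then collect the protein at 10,000 × g for 10 minutes at 4 °C.
3. Rinse twice with ice-cold acetone to clear residues. The pellet's acidity should limit side reactions.
4. Air-dry, dissolve in water and vacuum-dry, so that no acetone meets your basic sample buffer.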